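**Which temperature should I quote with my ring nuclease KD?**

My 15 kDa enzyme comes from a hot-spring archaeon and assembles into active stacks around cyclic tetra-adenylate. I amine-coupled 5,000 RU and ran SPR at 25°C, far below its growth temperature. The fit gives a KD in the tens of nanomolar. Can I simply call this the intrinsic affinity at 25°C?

**Best answer:** What stands out is 5,000 RU of an enzyme that switches on by stacking. At that loading, neighbours may assemble and cleave, and cooling a thermophile does not guarantee inactivity. Products wash away, adding to the apparent off-rate. If intact ligand leaves slowly, a little turnover can make binding look tens of times weaker, even though you might expect a sandwich to hold it tighter.

Couple six twofold dilutions from 1 µM to about 30 nM. Watch your signal, since 200 RU of your protein gives at most about 17 RU with this 1.3 kDa ligand. Inject both the natural ring and an analogue that resists your enzyme by HPLC. A fully 2′-fluoro version suits cleavage through the 2′-OH.

Graph KD against loading, and quote the natural ring's low-density plateau at 25°C. The analogue should give a flat line near that value. If it slopes, look into mass transport or avidity.

This mechanism is inferred from controls on just one nuclease, so don't divide your present number by a borrowed factor.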